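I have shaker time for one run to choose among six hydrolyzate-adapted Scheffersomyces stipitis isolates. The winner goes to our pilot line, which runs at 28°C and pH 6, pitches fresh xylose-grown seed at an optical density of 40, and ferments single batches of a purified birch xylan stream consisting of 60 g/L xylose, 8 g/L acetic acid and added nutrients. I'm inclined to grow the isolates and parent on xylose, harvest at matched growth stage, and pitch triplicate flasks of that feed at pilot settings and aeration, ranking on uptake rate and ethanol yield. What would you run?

Your flasks reproduce the pilot's feed, seed and pitch, which leaves few ways for the ranking to mislead. Isolates adapted to hydrolyzate might differ in furan tolerance or in how quickly they switch from glucose to xylose, but your purified stream asks for neither. Performance over repeated recycling is equally irrelevant to single batches from fresh seed.

The acetic acid deserves more thought, since it is a carbon source and a weak buffer as well as an inhibitor. At pH 6 only about five percent is in the undissociated form that readily enters cells, and an isolate that consumes it could raise the pH and ease the stress further. That might flatter it slightly if the pilot holds pH more tightly than a flask does. However, acetate removal would also help in the pilot, and consumption should be modest with oxygen scarce, so I doubt it would reverse a meaningful lead.

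The heavy pitch also brings a large oxygen demand, so uptake may partly reflect oxygen transfer and the isolates may bunch together. A lighter pitch could spread them out, but it would reward growth that your process hardly needs. With aeration matched to the pilot, a near tie would be useful information. Seed can carry ethanol and sugar with it, though harvesting leaves little against 60 g/L xylose. Equal optical density may also mean somewhat unequal biomass, but the pilot pitches by the same measure, so any advantage should carry over.

I would run exactly what you propose: the six isolates and parent, grown on xylose, harvested at matched stage and pitched in triplicate at pilot settings. Rank them on uptake rate and ethanol yield, and send the best one forward.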